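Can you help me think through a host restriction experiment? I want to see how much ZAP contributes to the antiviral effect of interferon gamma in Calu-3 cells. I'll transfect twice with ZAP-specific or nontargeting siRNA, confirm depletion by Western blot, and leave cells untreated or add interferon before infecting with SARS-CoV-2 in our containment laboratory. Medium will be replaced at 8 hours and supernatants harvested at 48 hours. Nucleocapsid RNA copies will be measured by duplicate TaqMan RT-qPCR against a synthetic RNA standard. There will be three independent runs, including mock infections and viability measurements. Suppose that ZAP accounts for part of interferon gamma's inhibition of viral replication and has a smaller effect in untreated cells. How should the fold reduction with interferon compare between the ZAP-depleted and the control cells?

I'm measuring nucleocapsid sequence in the medium, whether it comes from infectious virions, defective particles or dead cells. RNA copies will far exceed infectious units, but a constant excess cancels in each fold reduction. To mislead me, depletion would have to change RNA released per infectious particle specifically under interferon. Extra cell death could do that, but the viability measurements should reveal a large effect, and otherwise I expect RNA to track replication.

I also wonder about leftover inoculum, which could put a floor under both interferon-treated samples. After the 8-hour medium change and another 40 hours of production in Calu-3 cells, new RNA should dominate unless inhibition is nearly complete.

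If ZAP contributed nothing to interferon's action, depletion would raise treated and untreated yields by the same factor, leaving the fold reductions equal. Here it should raise the treated yield more.

I therefore expect a smaller fold reduction in ZAP-depleted cells, though still above one because other interferon effectors remain. For illustration, if depletion raises RNA 1.5-fold without interferon and 4.5-fold with it, a 30-fold reduction becomes 10-fold. Residual ZAP will make this a conservative estimate of its contribution.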